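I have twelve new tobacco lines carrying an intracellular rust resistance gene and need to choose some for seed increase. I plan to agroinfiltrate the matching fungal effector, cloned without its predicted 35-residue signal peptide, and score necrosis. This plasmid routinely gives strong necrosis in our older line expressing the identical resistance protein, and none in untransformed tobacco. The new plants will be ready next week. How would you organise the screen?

Your exact plasmid already produces necrosis that depends on this very resistance protein, which settles the choice of construct. A 35-residue deletion would deserve suspicion in an untested candidate, because a long prediction can remove residues required for stability or recognition. One would then compare the intact protein with a series of shorter deletions. Your shortened protein evidently retains what this receptor needs, so go ahead with it alone.

Grow the twelve lines alongside the older line and untransformed tobacco. Choose leaves of similar age and infiltrate one patch with the effector strain and another with an empty-vector strain at the same density. Use several confirmed transgenic plants per line, score them at your usual time without knowing their identities, and repeat with a fresh culture.

Keep lines that respond consistently to the effector while their empty-vector patches remain healthy. If a new line stays green while the older one responds, check its transgene integrity, expression and infiltration quality. If the older line also fails, check the culture and growing conditions before scoring that batch.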